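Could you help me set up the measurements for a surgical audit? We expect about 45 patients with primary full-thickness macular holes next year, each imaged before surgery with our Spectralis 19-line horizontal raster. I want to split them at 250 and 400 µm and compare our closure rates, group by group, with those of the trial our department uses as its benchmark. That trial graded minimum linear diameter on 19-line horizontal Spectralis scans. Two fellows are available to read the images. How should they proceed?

Use the horizontal rasters as you intend. Scan pattern becomes a problem when values from different patterns are treated as interchangeable. For primary holes, the Spectralis 19-line raster reads about 50 µm below a radial scan on average, enough to regroup about one hole in five. Your benchmark, however, was graded on the same pattern you will use, so horizontal readings are the right ones for this comparison. Switching to radial sizing would move some of your holes into a larger group than the trial would have assigned them.

Here is how I would run it.

1. Copy the trial's acquisition settings and grading rules into your audit sheet, including how it handled values falling exactly on a cutoff.
2. Acquire each preoperative raster over the hole, and repeat it if movement or poor signal obscures the edges.
3. Have the fellows work through the horizontal sections and select the one where the hole is widest.
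4. Have them measure the narrowest gap in that section, parallel to the pigment epithelium and clear of any operculum. They should use the same display setting throughout.
5. Let each fellow read independently, without knowing the surgical result. Readers can disagree by up to about 60 to 80 µm, so decide beforehand how to settle differences, following the trial's rule if it gives one.
6. Store each final value with the label "Spectralis, 19-line horizontal." Leave the number unadjusted, because adding an allowance would spoil the match with your benchmark.
7. Assign the groups at 250 and 400 µm, and assess closure with the trial's definition and follow-up interval.

Then calculate the proportion closed in each group, with a confidence interval, and set it beside the trial's figure for the same horizontally measured group.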